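An alteration aimed at one function often takes out a second that depends on the same parts, and the first then gets credit for both. Today's reading supplied an example. A customary loop deletion in a DNA-copying enzyme also removes a hinge residue that touches the DNA. Activity on a short hairpin collapses, so the loop looks essential, yet restoring that single residue brings it back. The deletion reports everything it disturbs, whatever its label says.

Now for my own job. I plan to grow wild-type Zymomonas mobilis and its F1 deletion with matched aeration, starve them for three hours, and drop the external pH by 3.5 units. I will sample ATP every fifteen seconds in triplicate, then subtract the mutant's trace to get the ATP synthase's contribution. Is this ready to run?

My subtraction also trusts a label. F1 corresponds to the loop, and the cell's other ways of making ATP correspond to the hinge that everyone assumes is intact. In fact, the starved F1 deletion responds weakly even to glucose, which needs no synthase to yield ATP. Its flat acid trace would hand the synthase the whole rise, possibly too much.

Unlike the hinge, this defect has no known cause, so I have no single piece to restore. Nor could the analogy have told me that the FO deletion uses glucose normally and still gives a small rise after acid.

The plan isn't ready. I will include both deletions and split every starved batch into acid, mock and 5 mM glucose treatments. After correcting changes in ATP per biomass against the mock, I will read the glucose results first. Only a mutant that matches wild type there gets subtracted, giving a provisional estimate, with any remaining acid response reported as unexplained.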